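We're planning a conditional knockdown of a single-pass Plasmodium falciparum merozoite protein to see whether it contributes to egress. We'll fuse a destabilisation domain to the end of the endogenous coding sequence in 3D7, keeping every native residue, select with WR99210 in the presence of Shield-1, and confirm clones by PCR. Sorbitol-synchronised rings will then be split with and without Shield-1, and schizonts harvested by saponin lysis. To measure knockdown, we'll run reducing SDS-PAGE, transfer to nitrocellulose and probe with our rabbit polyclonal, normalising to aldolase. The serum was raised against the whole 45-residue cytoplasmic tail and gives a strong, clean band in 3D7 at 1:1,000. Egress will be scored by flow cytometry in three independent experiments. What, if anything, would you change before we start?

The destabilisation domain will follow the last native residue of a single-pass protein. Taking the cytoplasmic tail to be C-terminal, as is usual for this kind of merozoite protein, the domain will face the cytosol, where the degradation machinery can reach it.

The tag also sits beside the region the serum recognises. What evidence is there that it will still bind once that region is extended? So far it has been tested only on native protein. Although 45 residues leave room for several epitopes, an animal's response to a short peptide can be dominated by one or two. If those include the free carboxyl end, the fusion removes them chemically, and neither keeping every residue nor denaturing the sample will help.

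The facts given cannot say whether this rabbit responded that way, or how much signal would survive. Partial loss would cancel between the two arms, but complete loss would leave nothing to compare. An empty lane without Shield-1 might even be taken for excellent knockdown when the protein had not fallen at all, and degradation of a membrane protein is far from assured.

My one change would be to quantify depletion with an antibody to the ectodomain, or to the tag if that is easier to obtain. First confirm that it shows the fusion, roughly 12 kilodaltons larger than native, in stabilised clones run alongside 3D7. I am unsure whether the tail serum will fail, but certain that a missing band means little until the fusion has been shown to be detectable.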